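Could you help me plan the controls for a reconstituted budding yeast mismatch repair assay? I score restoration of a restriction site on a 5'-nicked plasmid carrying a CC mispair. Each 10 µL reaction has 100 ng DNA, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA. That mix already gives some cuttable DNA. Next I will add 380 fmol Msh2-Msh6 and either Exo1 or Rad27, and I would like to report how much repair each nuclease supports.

A quick subtraction of your polymerase-only signal would understate repair, and could make an active nuclease look dead. That signal comes from Pol delta displacing the nicked strand past the mispair. Msh2-Msh6 suppresses displacement through its PCNA interaction, even without binding the mispair, so the background does not carry over. Competition for PCNA is a plausible explanation, though unproven.

1. Divide moles of Msh2-Msh6 by moles of PCNA trimer. Yours is 380/290, or about 1.3, where you should expect almost no product without nuclease. Ratios of 0.4 to 0.8 should inhibit only partly. Titrate to confirm this with your preparations.

2. Run the core mix alone, with Msh2-Msh6, with nuclease, and with both. Start with about 1 fmol Exo1 or 5 pmol Rad27. Expect product from the core, a nearly blank lane with Msh2-Msh6, and recovery with both additions. Measure the core yield, because it need not equal the complete yield.

3. Look at fragment positions. Displacement leaves a flap that slows one fragment while the other runs normally. Mature repair gives both expected sizes. Report total cut DNA and mature product separately. Rad27 without Msh2-Msh6 can also give mature product, especially at high doses, so normal sizes alone do not prove mismatch-directed repair.

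4. Judge each nuclease by comparing the complete reaction with the one containing Msh2-Msh6 and no nuclease. This is the choice that most affects your answer, and it lets you keep Pol delta at 20 fmol.

5. Verify the nearly blank lane by raising PCNA above Msh2-Msh6 or by reducing Msh2-Msh6. Either should bring product back.

6. Test mispair recognition separately, using a mispair-binding mutant of Msh2-Msh6 in the complete reaction. It should still suppress displacement but fail to support Rad27-coupled repair.

Recheck the ratio if you change substrate or species, since these values apply to purified yeast proteins on a CC mispair.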